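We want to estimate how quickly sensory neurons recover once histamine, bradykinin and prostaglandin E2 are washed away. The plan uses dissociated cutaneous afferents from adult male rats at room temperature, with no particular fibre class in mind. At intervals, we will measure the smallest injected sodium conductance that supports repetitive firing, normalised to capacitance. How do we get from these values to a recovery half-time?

Call the threshold g*. The effect remaining at time t is D(t) = baseline g* − g*(t), and the half-time is when D reaches half its value at the start of washout. That initial value must therefore stand well clear of noise.

Small nociceptors seem natural, but their g* falls by a third at most, against roughly half to two-thirds in medium–large cells. At every time point, restore −65 mV and measure at a newly determined rheobase. Keep D as a subtraction, since g* can reach zero. Build the curve from neurons above 30 µm.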